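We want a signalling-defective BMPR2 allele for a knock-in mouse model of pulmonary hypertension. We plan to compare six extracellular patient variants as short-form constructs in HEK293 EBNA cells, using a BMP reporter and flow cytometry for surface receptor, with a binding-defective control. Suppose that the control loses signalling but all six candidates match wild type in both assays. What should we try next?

Those six results would share one dependency, a host adopted for convenience. Convenient stocks often differ from their relatives in ways that nobody selected deliberately, and those differences get mistaken for findings. In group B Streptococcus, a popular strain accepts DNA easily because it lacks a defence system. That system also boosts one gene, so the strain gives a misleadingly low picture of its lineage's expression.

Your host is convenient for producing protein, and may also fold shaky receptors better than vascular cells do. That explanation is untested and the evidence sparse, but HEK293 EBNA can pass a defective BMPR2 variant for both signalling and surface expression. Moving on to new candidates could mean discarding the allele you need.

Keep all six and change the cells. Repeat the same assays, with the same timing, in endothelial and liver-derived lines, first establishing a wild-type signal below saturation. Add a mild folding mutant if available, which a suitable host should expose. Shortlist candidates that fail in both lines, whatever HEK293 EBNA shows, and regard only those passing in both as normal.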